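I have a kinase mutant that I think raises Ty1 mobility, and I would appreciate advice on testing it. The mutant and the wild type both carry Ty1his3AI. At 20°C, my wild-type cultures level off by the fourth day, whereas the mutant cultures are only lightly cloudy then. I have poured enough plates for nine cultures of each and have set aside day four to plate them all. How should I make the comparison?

Plating on day four could make an unchanged mutant look hyperactive. Your wild type would be stationary, which can reduce its apparent rate around sixfold, while the mutant would still be growing.

Start both at 5,000 cells/mL and harvest each at the same mid-exponential density, around 10⁷ cells/mL, giving eleven doublings apiece. Expect wild type around day two. Plate each immediately on histidine-free and rich media, and compare His+ cells per viable cell. Never keep the earlier cultures going at 30°C, since their His+ fraction will dwindle as they divide.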